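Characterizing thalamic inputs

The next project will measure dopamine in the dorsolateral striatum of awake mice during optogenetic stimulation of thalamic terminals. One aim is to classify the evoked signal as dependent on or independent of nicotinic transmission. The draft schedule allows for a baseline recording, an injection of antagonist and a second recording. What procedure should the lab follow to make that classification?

1. Treat a negative injection result as provisional. For frontal terminals in dorsomedial striatum, evoked dopamine withstands 10 mg/kg of systemic mecamylamine but drops by about 60% with local infusion, so injection probably misses a nicotinic component. That pattern may not extend to this input and region, so check it directly.
2. Do not let a sensory control settle the matter. In the frontal case, injection suppresses visual responses while sparing the optogenetic one.
3. Choose an implant with both a fiber and a drug channel, so that the blocker reaches the recorded tissue.
4. Borrow the frontal protocol as your starting point. Stimulate twice a minute for 7.5 minutes, start 2 µg/µL mecamylamine at 0.06 µL/min, and retest about 10 minutes later.
5. Repeat with saline in the same animals, because infusion itself could change the signal.
6. If the response survives, report it as resistant under these conditions. If it falls beyond saline, try DHβE for specificity, and assign a nicotinic component when both drugs reduce it.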